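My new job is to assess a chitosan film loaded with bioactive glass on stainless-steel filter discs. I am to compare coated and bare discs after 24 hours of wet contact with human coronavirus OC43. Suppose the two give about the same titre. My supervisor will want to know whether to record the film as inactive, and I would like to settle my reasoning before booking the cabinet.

Equal titres can arise because bare filter itself lowers recoverable OC43 by about 4.5 log in a wet day. Could the film be working unseen? My best guess is yes.

I need matched plastic dishes incubated just as long, where decay is under 1 log. Using mean log₁₀ titres, I'll take plastic minus bare as the steel's effect and plastic minus coated as the whole disc's reduction, noting that this departs from the standard. If the discs tie, I'll report both references and record no wet benefit over steel, without calling the film inactive.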